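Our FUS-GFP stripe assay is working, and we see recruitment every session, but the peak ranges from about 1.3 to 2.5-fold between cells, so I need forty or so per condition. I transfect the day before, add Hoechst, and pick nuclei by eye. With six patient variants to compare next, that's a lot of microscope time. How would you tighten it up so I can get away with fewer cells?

I'd tighten expression first, since it varies widely after transfection and changes FUS's fold enrichment. Plot peak against starting brightness in your existing data, choose a dim two- to threefold window, and select nuclei by measured intensity. Match nuclear brightness across variants, because NLS mutants shift into the cytoplasm.

Next, give every dish an identical Hoechst pulse, say 1 µg/mL for 15 minutes, then wash and image within a fixed interval. Keep stripe size and focus constant, avoid nucleoli, and normalize to undamaged nucleoplasm.

Cutting the standard deviation by 30% halves the cells needed. Spread those over three days with wild type each time, and stripe several nuclei per field to save more time. If too few cells fit your window, make sorted, dox-inducible pools.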